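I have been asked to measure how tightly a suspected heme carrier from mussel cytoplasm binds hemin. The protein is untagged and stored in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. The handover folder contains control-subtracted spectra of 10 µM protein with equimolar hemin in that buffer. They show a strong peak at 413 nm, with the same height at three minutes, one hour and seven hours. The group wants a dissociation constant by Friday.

My first decision is how long each tube must stand. Some cytoplasmic candidates, notably in the TANGO2 family, can take hours to give a Soret peak with ferric hemin and respond better with reductant. If the early signal were missing or still climbing, I would follow reactions with and without dithiothreitol for six hours.

Here, though, the peak is complete at three minutes in plain buffer and stays put. This protein binds hemin promptly, so an ordinary titration will do.

I will mix 10 µM protein with 0–30 µM fresh hemin in separate tubes, keep the DMSO equal, and scan after 15 minutes. From each reading at 413 nm I will subtract the buffer-corrected protein-only and matching hemin-only values. Then I will fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), where P is total protein, H is total hemin and S = P + H + Kd. This allows for the hemin that binding removes from solution. Friday's report will give an apparent Kd for ferric heme.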